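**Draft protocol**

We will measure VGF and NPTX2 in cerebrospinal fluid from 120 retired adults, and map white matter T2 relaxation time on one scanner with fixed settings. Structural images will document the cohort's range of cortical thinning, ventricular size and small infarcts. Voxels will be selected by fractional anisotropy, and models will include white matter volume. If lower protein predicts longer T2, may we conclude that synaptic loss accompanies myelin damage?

**Comments**

Differences between scanners are not a concern, as you will use only one.

However, your participants differ in geometry, and your signal responds to more than tissue condition. Any such unintended input can make those who have most of it appear most abnormal. Wheat leaves can read wetter from below than from above on infrared indices, probably because structure or composition also affects the reflected light.

Your unintended input could be ventricular size. Larger ventricles may dilute proteins and inflate measured diffusivity, creating an association that survives anisotropy thresholds and white matter volume adjustment. Extending this to T2 is only a suspicion, but cerebrospinal fluid has a much longer T2 than white matter. Contamination should therefore push the same way, and could be misread as myelin damage. Please add these steps:

1. Regress ventricular volume on intracranial volume, and save the standardized residual.
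2. Plot it against each protein and regional T2.
3. Refit each protein and region separately with the residual included, using the same participants.
4. Give both coefficients with confidence intervals. If one holds, report independence from ventricular size. If it falls substantially, say that the association cannot be distinguished from enlargement, without declaring it an artifact.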